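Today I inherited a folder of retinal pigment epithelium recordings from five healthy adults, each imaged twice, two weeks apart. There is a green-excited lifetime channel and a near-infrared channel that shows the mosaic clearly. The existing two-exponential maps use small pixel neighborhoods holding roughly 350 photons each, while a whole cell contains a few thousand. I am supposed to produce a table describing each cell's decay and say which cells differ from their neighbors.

With only 350 photons per neighborhood, very few land late in the decay. Those fits may be underestimating the slow tail, so I expect longer mean lifetimes once I pool whole cells. That explanation is unproven, and experience elsewhere is mixed, so I need to measure the shift here.

I will segment the infrared image, align the green channel using vessels, and total the raw histograms inside each complete cell, leaving out its one-pixel rim. Totals of at least 300 photons get a maximum-likelihood biexponential fit. From each amplitude-weighted mean lifetime, I will subtract the old map's average for that cell.

The gap could depend on both counts and estimator. I will randomly thin cells to 350 photons, which should shorten their lifetimes if sparse sampling is responsible, and also try Bayesian fitting.

Pooling will not make single-cell amplitudes or component lifetimes dependable. My neighbor comparisons will therefore use phasors, averaging cos(2πft) and sin(2πft) over each cell's photon arrival times t, with f the laser repetition rate. The second visit will show which differences persist.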